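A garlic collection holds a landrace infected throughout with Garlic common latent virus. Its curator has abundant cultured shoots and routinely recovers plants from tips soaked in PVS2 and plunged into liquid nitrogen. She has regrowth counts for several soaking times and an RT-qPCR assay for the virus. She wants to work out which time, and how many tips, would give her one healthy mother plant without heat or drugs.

Each tip must both regrow and lose the virus. At exposure t, its chance of success is therefore y(t) = r(t)c(t), where r is the fraction forming organized shoots and c is the clean fraction among them.

For a virus reaching close to the meristem, conditions that maximize r probably preserve infected cells too, leaving c, and hence y, near zero. Underexposure and moderate overexposure reduce r without any expected gain in c. Only extreme exposure followed by freezing appears to lift c, possibly because the combined stresses kill the last infected cells. Soaking alone is insufficient.

She should therefore extend t until r after freezing falls to about 0.03–0.05. This target comes from scant potato evidence, so she must pilot garlic herself, starting around 135 minutes at 22°C and moving in 15-minute steps.

All n tips fail with probability (1−y)^n. Setting that to 0.05 gives n = ln(0.05)/ln(1−y), or about 250 tips if she assumes y = 0.012. She can verify clearance by assaying at three months and again after three greenhouse months.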